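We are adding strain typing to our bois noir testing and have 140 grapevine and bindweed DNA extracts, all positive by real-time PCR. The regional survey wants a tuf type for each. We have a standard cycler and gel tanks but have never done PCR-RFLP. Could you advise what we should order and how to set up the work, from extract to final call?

I would use nested tuf PCR followed by two digests. HpaII separates tuf-a (nettle associated) from tuf-b (mainly bindweed associated). TaiI picks out tuf-d, known mainly from beet, which HpaII scores as tuf-b.

1. Order primers fTuf1/rTuf1 and fTufAy/rTufAy (Schneider and colleagues, 1997), backup primers fusAF1, fusAF2 and tufBR1, hot-start Taq mix for 500 reactions, 2,000 units each of HpaII and TaiI with buffers, agarose, 8% polyacrylamide gels, stain, a 100 bp ladder and filter tips. Ask the survey coordinator for tuf-a, tuf-b and tuf-d reference DNA.

2. Trial the references and ten extracts first. Include the references and water in every run, and keep PCR setup away from the nested transfer and gels.

3. Run fTuf1/rTuf1 in 25 µl with 0.4 µM of each primer and 2 µl of extract. Start with 95°C for 3 minutes (or your enzyme's activation time), then 35 cycles of 94°C for 30 seconds, 45°C for 30 seconds and 72°C for 75 seconds, finishing with 7 minutes at 72°C.

4. Dilute the product 1:30 and use 1 µl with fTufAy/rTufAy, annealing at 55°C. Check 5 µl on 1% agarose for a single band near 940 bp. Retry failures with extract diluted 1:10, as grapevine is often inhibitory. The standard primers can miss infections, at least in beet, so next try fusAF1/tufBR1 then fusAF2/tufBR1, choosing annealing temperatures by gradient on a reference. Re-extract from leaf veins if needed.

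5. Digest 8 µl of product with 5 to 10 units of HpaII in 25 µl of 1× buffer for 2 hours at 37°C. Repeat separately with TaiI at 65°C.

6. Run HpaII digests on 2.5% agarose at about 5 V/cm for 90 minutes, and TaiI digests on polyacrylamide (this needs a vertical tank). Include uncut product and digested references amplified with the same primers.

7. Call each sample by the reference matching both digests. Fragments totalling well over the uncut length suggest partial digestion or mixed infection, so redigest with more enzyme and sequence anything still odd. Report persistent PCR failures as untyped.

Before ordering, ask whether the survey needs tuf-b1 separated from tuf-b2, a nettle associated variant that looks like tuf-b with HpaII. If so, skip the digests and Sanger sequence the nested products. Otherwise, sequence a few of each pattern as confirmation and freeze the leftovers.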